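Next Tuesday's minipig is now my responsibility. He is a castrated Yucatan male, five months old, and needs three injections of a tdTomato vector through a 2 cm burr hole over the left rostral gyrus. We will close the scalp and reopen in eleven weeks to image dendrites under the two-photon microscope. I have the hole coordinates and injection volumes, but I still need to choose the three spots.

My instinct is to spread them evenly, but his skull will keep remodeling, and in eleven weeks the lateral cortex will probably lie under bone. I will put all three in the medial half, spaced from front to back, avoiding the sagittal sinus and its veins and leaving room for the objective. No safe margin is established, so I will photograph the vessels and measure distances to the rim at both surgeries. If a spot is missing, I will follow its vessels and extend the hole laterally before blaming the vector.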